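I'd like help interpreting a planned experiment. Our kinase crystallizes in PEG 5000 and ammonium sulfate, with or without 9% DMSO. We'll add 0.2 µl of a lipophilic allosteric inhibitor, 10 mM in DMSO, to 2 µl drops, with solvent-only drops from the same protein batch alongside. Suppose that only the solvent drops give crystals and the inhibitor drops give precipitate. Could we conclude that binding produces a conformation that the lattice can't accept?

A bad protein preparation would be the first suspect, but crystals from the same batch would clear it.

What your control doesn't cover is the added substance's own behavior on leaving its solvent. Anything that needs an organic liquid to dissolve may separate out when that liquid is swamped by water. Here the inhibitor lands in salt solution at nearly 1 mM, so the solid could be the compound itself. You would be reporting a conformational change from a result that requires no binding at all.

So that conclusion wouldn't follow. Even a clear DMSO stock can shed enough inhibitor in a PEG/salt drop to block crystallization, and the same complex may crystallize from a different stock solvent. Add drops with buffer in place of kinase, where precipitate would implicate the compound. Also dissolve dry inhibitor at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and add 0.2 µl per 2 µl drop, with its own protein-free and inhibitor-free controls. This mixture probably works through micelles, and is too little tested for its failure to prove your hypothesis. If crystals grow, confirm the inhibitor in an omit map and examine the conformation directly.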